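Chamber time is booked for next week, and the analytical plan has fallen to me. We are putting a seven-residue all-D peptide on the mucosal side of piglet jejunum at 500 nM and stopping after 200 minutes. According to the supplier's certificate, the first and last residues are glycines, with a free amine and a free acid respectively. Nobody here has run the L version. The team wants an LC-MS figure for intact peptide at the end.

It would be easy to write down "close to 500 nM" on the strength of the all-D label. The certificate gives me reason to expect much less. Glycine has no handedness, so the brush border still meets residues it can remove, and I cannot rely on the D-residues next door to stop it. A ring, caps or D-residues at both tips could give much greater stability, but we have none of those.

Ordinarily I would take the L half-life on similar tissue and double it. Lacking one, I will start from 80 minutes, a rough default for peptides like this. Counting from the dose, 2^(−200/80) leaves about 18%, or 90 nM. With half that half-life I would have about 16 nM, and with double, about 210 nM. Even the hopeful case loses most of the peptide.

That puts my standards at 5 to 600 nM in bath terms. If I quench with three volumes of solvent, the instrument has to quantify 1.25 nM. Should we add an L comparator, it might need a lower limit still.

Alongside the parent, I will acquire the fragments clipped at the amino end, the carboxyl end and both ends. Even knowing the L version's favorite cleavage would not let me narrow this list, as the D version can favor another.

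My starting number has little data behind it, and other groups' findings are mixed. Tissue health and the ratio of area to buffer volume will shift it too. So the first chamber will be a pilot, sampled at 0, 20, 40, 80, 120 and 160 minutes. I will plot the natural log of concentration against time, calculate the half-life as −0.693/slope, and extrapolate only if the plot is straight. If parent disappears without products appearing, I must consider uptake or sticking to the chamber.

Any activity follow-up should include parent plus main fragments. Inhibition is possible at a large fragment excess, though it may not matter at our levels.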